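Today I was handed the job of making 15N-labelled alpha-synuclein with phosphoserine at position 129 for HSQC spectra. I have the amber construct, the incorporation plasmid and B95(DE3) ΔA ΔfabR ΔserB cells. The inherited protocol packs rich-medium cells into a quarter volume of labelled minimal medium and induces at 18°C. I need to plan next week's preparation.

This strain lacks release factor 1, so that protocol could give me abundant protein with mostly ordinary residues at 129. Instead, I'll dilute a non-inducing starter 1:100 into labelled Celtone complete, add 1 mM IPTG at OD600 0.6–0.8 and express at 37°C without concentrating anything. That should put phosphate on most molecules, but it isn't established for every site. I'll pilot unlabelled at 25, 30 and 37°C, choosing by the shifted band's share of total Phos-tag signal ahead of yield, then verify the labelled batch by gel and mass.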